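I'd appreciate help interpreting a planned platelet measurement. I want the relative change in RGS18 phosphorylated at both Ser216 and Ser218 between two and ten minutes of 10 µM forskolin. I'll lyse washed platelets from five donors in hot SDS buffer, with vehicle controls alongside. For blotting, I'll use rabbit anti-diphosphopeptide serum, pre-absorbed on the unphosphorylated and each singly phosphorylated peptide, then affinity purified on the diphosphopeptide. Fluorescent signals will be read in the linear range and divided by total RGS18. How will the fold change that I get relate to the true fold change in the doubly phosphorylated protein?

Your signal reports antibody bound at the RGS18 band, so the main question is whether singly phosphorylated or unphosphorylated protein contributes. Forskolin drives Ser216 phosphorylation, and an abundant singly phosphorylated pool could matter even with weak cross-reactivity. For illustration, a constant background equal to the true two-minute signal would make a threefold rise look twofold.

However, your purification addresses exactly this. Absorption on all three alternative peptides removes antibodies that can bind without both phosphates, and the final step selects those recognising the double form. SDS-denatured protein also presents the site much as a peptide does. Provided absorption was not saturated, a sample lacking the double form should give little or no band. A dot blot of the four peptides would confirm this, but substantial leakage is unlikely.

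Hot SDS rapidly stops kinases and phosphatases, limiting changes after sampling. Dividing by total RGS18 corrects for loading, and the antibody's unknown affinity cancels between time points within the linear range.

Your background-subtracted ten-minute to two-minute ratio should therefore approximate the true fold change in doubly phosphorylated RGS18, provided both bands are clearly above background. It will not tell you what absolute fraction carries both phosphates.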